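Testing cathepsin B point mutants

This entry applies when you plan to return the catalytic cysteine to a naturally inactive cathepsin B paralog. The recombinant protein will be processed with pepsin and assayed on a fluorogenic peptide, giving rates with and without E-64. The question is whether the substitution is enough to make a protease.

An engineered active site need not have normal inhibitor sensitivity. Restored TrCB1.6 is active, yet unstable and partly resistant to E-64.

1. Process mutant, inactive parent and a pepsin-only mock identically, because these controls reveal background cleavage.
2. Sample activation early, because activity may fade.
3. Titrate E-64 separately, holding the vehicle control equally long, because decay can mimic inhibition.
4. Score a rescue when the mutant cleaves substrate and both controls stay at background. Accept it without complete inhibition, since that requirement can reject a working enzyme.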